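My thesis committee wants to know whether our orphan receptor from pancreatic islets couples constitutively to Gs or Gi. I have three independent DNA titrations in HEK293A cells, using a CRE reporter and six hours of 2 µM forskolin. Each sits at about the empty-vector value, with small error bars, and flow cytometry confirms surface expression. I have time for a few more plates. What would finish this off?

Spend those plates on new conditions, because further replicates cannot distinguish inactivity from Gs and Gi offsetting each other.

First, cross your DNA doses with 0, 2 and 50 µM forskolin, dividing by each condition's own vector control. Omitting forskolin favors Gs detection, whereas plenty favors Gi.

Second, at 2 µM, block Gi/o with pertussis toxin to expose any increase. Separately, use Gαs/olf knockout cells to expose any decrease, confirming that they retain a forskolin response.

Tell the committee that neither activity is detectable only if everything remains flat while known Gs and Gi receptors behave properly.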